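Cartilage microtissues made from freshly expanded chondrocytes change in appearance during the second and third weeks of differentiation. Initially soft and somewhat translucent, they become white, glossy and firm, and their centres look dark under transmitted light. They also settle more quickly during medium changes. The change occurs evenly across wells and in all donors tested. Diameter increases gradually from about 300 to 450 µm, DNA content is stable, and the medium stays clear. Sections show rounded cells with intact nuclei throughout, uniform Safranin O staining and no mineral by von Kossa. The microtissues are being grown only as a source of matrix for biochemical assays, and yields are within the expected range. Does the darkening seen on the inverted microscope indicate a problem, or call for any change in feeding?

No, this is normal maturation, and there is no reason to change the feeding. As chondrocytes deposit collagen and proteoglycan, the microtissues become thicker and denser and scatter more light. They therefore look white by reflected light and dark by transmitted light, especially in the centre, where the light path is longest. The same matrix explains the firmness, the faster settling and the increase in diameter at constant DNA content.

A dark centre can also accompany necrosis or mineralisation, but your sections address both. Intact nuclei and uniform Safranin O staining indicate a healthy, productive core, and the von Kossa is negative. With consistent donors and expected yields, no extra testing is needed.

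Keep your current medium, volume and schedule, and harvest as planned. It would only be worth revisiting the feeding if the medium began turning yellow between changes, yields fell, or later sections showed central loss of nuclei. A photograph taken now at fixed lamp and exposure settings will give you a useful reference for future batches.

At harvest, rinse off the medium with PBS and, if you use papain, check that the microtissues have dissolved completely, since mature ones can take longer to digest.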